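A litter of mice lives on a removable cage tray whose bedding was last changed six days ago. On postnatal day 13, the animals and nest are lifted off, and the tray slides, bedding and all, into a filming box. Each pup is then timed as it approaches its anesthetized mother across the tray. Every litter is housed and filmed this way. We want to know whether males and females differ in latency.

Compare the latencies as planned, leaving the floor unchanged. To see why, write arrival time as T = F + A, where F is time spent frozen and A is time spent orienting and approaching. We observe T only up to the cutoff. On wholly clean bedding, F can consume the trial even with the mother present, concealing differences in A. Adding soiled home bedding serves to shrink F. Here, each pup walks on its own lived-in bedding, so that source of freezing is already absent. Analyze T normally, censoring non-arrivals and accounting for litter.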